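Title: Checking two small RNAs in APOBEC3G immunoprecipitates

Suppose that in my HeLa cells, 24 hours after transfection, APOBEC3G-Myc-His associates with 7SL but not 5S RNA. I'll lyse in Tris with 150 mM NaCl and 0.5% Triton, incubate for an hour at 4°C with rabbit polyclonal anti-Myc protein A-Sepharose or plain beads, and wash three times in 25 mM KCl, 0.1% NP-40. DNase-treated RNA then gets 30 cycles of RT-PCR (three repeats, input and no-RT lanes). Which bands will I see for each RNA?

Both RNAs begin as abundant cytoplasmic species, 7SL largely in signal recognition particles and 5S largely in ribosomes. Triton releases both, so both should appear in the input. During the cold incubation, the fraction of 7SL bound to APOBEC3G follows the tagged protein onto the beads, while most other RNA stays in the supernatant. The mild, low-salt washes should preserve that complex, and extraction then releases its RNA for reverse transcription.

One alternative route into the pellet is adsorption to the anti-Myc antibody, which plain beads do not control for. To mislead, the antibody would have to retain appreciable RNA from a lysate containing 150 mM salt and plenty of competing protein and RNA. Ordinary anti-peptide IgG has little such affinity, and general stickiness should bring down 5S as well. It is therefore an unlikely source of a selective 7SL band. Anti-Myc beads with untransfected lysate would test it directly.

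Another route is simple carryover on the beads or in trapped liquid. This deserves more weight, because 30 cycles can reveal traces of such abundant RNAs. However, carryover should affect both kinds of beads similarly, and it would hide real enrichment only if the background reactions also approached plateau. If control bands are strong, diluting the cDNA or using fewer cycles should restore the contrast. Genomic copies of either sequence should be removed by DNase, as the no-RT lanes will check.

The expected 7SL pattern is thus a band in the input and a clear band in the anti-Myc precipitate, with little or none on plain beads. For 5S, there should be a strong input band, with either no product or similar weak background in the two bead lanes. All no-RT lanes should be blank. This pattern across the three repeats would support selective association with 7SL, without establishing direct binding or the fraction bound.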